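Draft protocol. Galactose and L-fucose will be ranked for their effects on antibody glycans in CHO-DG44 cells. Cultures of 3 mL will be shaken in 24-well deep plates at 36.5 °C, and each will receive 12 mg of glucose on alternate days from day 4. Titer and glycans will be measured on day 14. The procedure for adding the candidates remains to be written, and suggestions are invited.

Comments. Each candidate resembles a staple that is replenished throughout. Small additions can go unnoticed against such a background, perhaps through competition, although dose and timing are alternative explanations. With glucose as the staple, both sugars could rank as useless when given as boluses, despite being active as a large part of the feed. Findings vary between laboratories, so build in a comparison.

1. At every feed, replace part of the 12 mg with galactose (10, 21, 42 or 83% by mass) or fucose (8, 17, 33 or 67%).
2. Include glucose-only wells, and wells given matching candidate doses on the same days plus all 12 mg of glucose.
3. Monitor residual glucose, and lower the fraction if none remains.
4. Retest by replacement any sugar that has failed only as a bolus.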